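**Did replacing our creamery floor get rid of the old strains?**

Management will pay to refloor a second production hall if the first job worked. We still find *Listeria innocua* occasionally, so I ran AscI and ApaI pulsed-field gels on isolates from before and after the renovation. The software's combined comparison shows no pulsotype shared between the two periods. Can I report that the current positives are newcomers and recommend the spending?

First check whether that comparison omitted isolates lacking ApaI bands. Whole *L. innocua* clones can fail with ApaI, so your main resident could have survived unseen. Restore everything with a good AscI pattern and compare the periods on AscI. Retry failures once from fresh plugs. If ApaI cuts a known control, yet only AscI cuts your plug, make "ApaI non-typeable" part of that pulsotype. Should a type span the renovation, sequence isolates from both periods, since shared failure does not establish identity. A match would undermine your claim, although it could reflect reintroduction.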